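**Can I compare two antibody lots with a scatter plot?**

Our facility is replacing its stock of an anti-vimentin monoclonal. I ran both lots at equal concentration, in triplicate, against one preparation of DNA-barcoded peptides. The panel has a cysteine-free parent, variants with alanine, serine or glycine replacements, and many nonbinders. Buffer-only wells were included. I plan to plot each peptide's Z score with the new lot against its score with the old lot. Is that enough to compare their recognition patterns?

Yes, that plot suits your question. Substitution panels need extra care when you interpret differences between sequences. Introducing a lone cysteine tends to reduce enrichment even away from the epitope, and other flanking edits can push it in either direction. Your parent and replacements contain no cysteine, and you are comparing each sequence with itself, so its flanks are identical on both axes. No sequence adjustment is needed.

Process both lots with the same normalisation and background bins. Average the triplicates for each peptide, plot new against old, and draw the line of equality. Show the replicate spread too, so that you can judge departures from the line against ordinary assay noise. Concentrate on peptides enriched by either lot, since the nonbinders tell you little about agreement.

If the points follow the line within that spread, the lots behave alike on this panel. A general shift is a reason to check active antibody concentration, while reproducible departures for particular peptides suggest a difference in recognition that deserves follow-up.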